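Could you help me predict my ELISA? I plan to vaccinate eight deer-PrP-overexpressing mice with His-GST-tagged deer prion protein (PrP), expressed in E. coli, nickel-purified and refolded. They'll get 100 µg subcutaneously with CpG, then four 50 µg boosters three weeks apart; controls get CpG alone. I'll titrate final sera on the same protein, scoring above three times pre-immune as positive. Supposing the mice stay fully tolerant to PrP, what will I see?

Tolerance to PrP removes the response to only one part of this immunogen. The ELISA plate carries the whole fusion protein, so antibodies against any other part will also register.

The polyhistidine tag is one candidate, but it is short and usually weakly immunogenic, so alone it might give only a modest, variable signal. GST is a much larger concern. The usual tag is a roughly 26 kDa protein from Schistosoma japonicum, about as large as PrP itself and foreign to mice, with ample B-cell and T-cell epitopes. Five doses with CpG should raise a strong response to it, whether or not it refolds properly. Residual E. coli proteins from nickel purification are also shared between vaccine and coating antigen, and could add further signal.

Neither comparison removes these contributions. Pre-immune and CpG-only sera come from animals never immunised with the tag or contaminants, and three times their background is a low threshold for a repeatedly boosted foreign protein.

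The expected result is therefore that all or nearly all eight vaccinated mice score strongly positive, with endpoint titres of very roughly 1:10,000 to 1:100,000 or higher, while CpG-only controls remain negative. Complete tolerance would look just like successful vaccination. To distinguish them, the sera should be titrated on tag-free deer PrP, ideally from a non-bacterial source, with His-GST alone coated in parallel. Fully tolerant mice would react strongly with His-GST and stay at background on clean PrP, and pre-absorption with His-GST plus E. coli lysate should remove nearly all their reactivity to the fusion.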